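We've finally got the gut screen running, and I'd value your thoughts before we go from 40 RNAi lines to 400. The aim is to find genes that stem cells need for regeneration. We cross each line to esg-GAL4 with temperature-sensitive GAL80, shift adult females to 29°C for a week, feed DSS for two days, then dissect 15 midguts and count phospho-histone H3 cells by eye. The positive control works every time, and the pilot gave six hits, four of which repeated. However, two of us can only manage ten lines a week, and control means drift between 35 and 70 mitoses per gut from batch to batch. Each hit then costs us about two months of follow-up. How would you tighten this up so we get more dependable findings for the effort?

Put a cheap validation step before the two-month follow-up, since your pilot projects to about 60 hits, 20 of which won't repeat.

1. Screen eight guts per line, scoring blind, and automate counts if imaging proves faster.
2. Compare log counts with same-batch, background-matched controls. Standardize DSS lot, age, mating and dissection time.
3. Retest candidates from fresh crosses with 15 guts, adding blue dye to catch poor feeders.
4. Require a second, nonoverlapping RNAi, because off-target effects repeat too.
5. Count esg-positive cells without DSS to separate stem cell loss from failed activation.
6. Add Su(H)GBE-GAL80 to confirm a stem cell requirement, since esg-GAL4 also drives in enteroblasts.

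First, subsample your pilot counts to check that eight guts reliably recover the four confirmed hits.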